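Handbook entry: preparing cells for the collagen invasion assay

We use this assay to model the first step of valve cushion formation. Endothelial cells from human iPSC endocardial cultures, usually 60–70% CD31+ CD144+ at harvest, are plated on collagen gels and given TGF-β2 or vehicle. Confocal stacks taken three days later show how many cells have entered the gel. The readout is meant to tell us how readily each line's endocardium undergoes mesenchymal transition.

An invasion score arises from all the cells plated, each subtype contributing according to its abundance and behaviour. Endocardial differentiations also produce vascular endothelium, which shares CD31 and CD144. Lines can therefore score differently just because their mixtures differ, so plate LEPR+ CLDN5− endothelium.

1. Test extracellular-epitope LEPR and CLDN5 antibodies on unfixed cells, including a known vascular sample. Antibodies to the CLDN5 tail cannot reach it in living cells and make everything look endocardial.
2. Label the harvest with both antibodies, anti-CD144 and a viability dye. LEPR favours endocardium, while CLDN5 is strong in vessels and essentially absent from endocardium. Omit CD31 once you know it is on all CD144+ cells.
3. Never replace LEPR with NPR3. Valve endothelium lacks NPR3, so you would throw away the cells most relevant to this assay.
4. Select live singlets and then CD144+ events, which removes mixed doublets and other lineages.
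5. Display LEPR against CLDN5 and set each cutoff from its fluorescence-minus-one control, because dim staining is hard to judge by eye.
6. Collect LEPR+ CLDN5− cells for the test gels and CLDN5+ cells for comparison gels. Log the vascular percentage each time, since batches can vary. When LEPR separates badly, collect CD144+ CLDN5− cells and verify LEPR enrichment afterwards.
7. Run qPCR on both fractions. Expect CDH5 in each, higher LEPR, ADGRG6, ART4 and TMEM108 in the test cells, and higher CLDN5, PDGFB, A2M and PREX2 in the others. The genes you did not sort on provide the independent evidence.
8. If the fractions look alike, consult human fetal single-cell data for other surface markers. View valve, chamber and vascular clusters apart, so that you do not pick a chamber-only marker.
9. Pilot every new line, because experience with this sort is narrow. Record the product as endocardial-enriched, since it stays fetal-like and can contain both chamber and valve cells.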